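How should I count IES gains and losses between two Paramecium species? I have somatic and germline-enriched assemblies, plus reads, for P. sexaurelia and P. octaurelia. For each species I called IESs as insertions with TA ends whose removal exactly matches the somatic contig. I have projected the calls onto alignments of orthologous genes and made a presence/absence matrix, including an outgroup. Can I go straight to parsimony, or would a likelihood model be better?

Either model will believe your zeros, so check those first. Imagine that one species has a second IES a few bases from a shared one. The aligner cannot anchor on the retained bases between them and outputs one insertion. Your caller deletes between its outer TAs, taking out the spacer and a TA that should remain, and generally rejects it. A locus with two IESs is scored as having none, and a gain can look like a loss. Such pairs occur in exons too.

Repair each catalogue, including the outgroup's, before fitting anything.

Start by repeating the calls with all equivalent gap placements, writing failures to a file. Independently, scan the somatic genome for excess ends of germline read alignments. Don't filter those on TA, since seeing it at nearly all sites tells you the scan works. Cross-reference the lists, and get germline sequence for read-only sites from the failures or by local reassembly.

Now comes the essential part: ask whether two excisions explain each leftover. Take two nearby TAs at the somatic junction and look inside the germline segment for a copy with the same intervening bases. Go down to one-base spacers and up to the shortest spacing your aligner reliably handles.

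Score two IESs when both have TA boundaries, both reach your trusted minimum (roughly 26 bp with one TA counted), length 1 + length 2 equals the net insertion length, and the double deletion matches the somatic contig exactly. Flag nonunique splits.

Guard against chance AT-rich matches with reads spanning the spacer and outer junctions, and amplify and sequence a subset of discordant loci from new DNA. The splitting has no benchmark, and the genome-wide frequency of pairs is uncertain. Measure recovery of cloned IESs too, though a short reference list may lack pairs. Keep nested elements as a separate category, since detecting them takes intermediates or a line retaining the outer IES.

Then rebuild the matrix, coding unresolved sites as missing data.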